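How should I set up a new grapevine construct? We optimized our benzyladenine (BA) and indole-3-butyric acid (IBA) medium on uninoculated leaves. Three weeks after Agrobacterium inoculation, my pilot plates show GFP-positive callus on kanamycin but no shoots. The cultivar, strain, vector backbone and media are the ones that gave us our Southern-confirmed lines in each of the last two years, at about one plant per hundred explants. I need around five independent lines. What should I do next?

Carry on with your usual medium and scale up.

A recipe developed on untreated leaves sometimes fails to regenerate infected cells under selection. The sign is fluorescent callus that persists through the whole regeneration period without ever giving transgenic shoots. That calls for a fresh screen on inoculated tissue, comparing auxins at closely spaced doses. However, your medium already produces confirmed plants in this cultivar under the same conditions, and three weeks is too early to expect shoots. A hormone screen would use up leaves that could be making lines.

1. Size the run from your own records. At 1%, 500 explants give five plants on average, but you would often fall short. About 900 gives you roughly a 95% chance of at least five.
2. Divide the explants among several infection batches and many plates, so that one contamination cannot ruin the job.
3. Preculture, inoculate and co-cultivate exactly as you did for the earlier lines.
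4. Wash with your usual antibiotic against Agrobacterium, such as timentin, and plate on your BA and IBA medium with that antibiotic and your established kanamycin dose.
5. Include uninoculated leaves with and without kanamycin. The former should be suppressed, and the latter should regenerate.
6. Transfer every two weeks and follow your normal light schedule. Allow about six weeks for buds, or whatever your records indicate.
7. Record which explant each fluorescent shoot came from, so that you do not count one event twice. Elongate the shoots and root them under selection.
8. Check each plant by transgene PCR, a vir PCR that should be negative, and a Southern blot. Report confirmed plants separately from fluorescent buds.

If the new construct lags well beyond your normal timing, run an earlier construct beside it to see whether the insert is responsible.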